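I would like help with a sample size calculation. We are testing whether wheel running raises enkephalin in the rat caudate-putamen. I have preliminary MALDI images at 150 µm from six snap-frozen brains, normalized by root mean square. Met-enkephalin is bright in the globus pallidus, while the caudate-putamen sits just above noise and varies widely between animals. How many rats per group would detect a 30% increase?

Please do not size the experiment from those images. Snap-frozen brain can lose nearly all its caudate-putamen enkephalin signal while the pallidus stays visible, because freezing suspends peptidases without destroying them. Your variance may largely describe degradation and noise, and extra rats would not restore the peptide.

1. Collect new pilot brains, with a conductive heat stabilizer waiting at 95 °C.
2. Put each one in whole and unfrozen, evacuate the holder, and start heating at a fixed delay of no more than a minute after decapitation. Use the fresh-tissue program that preserves structure.
3. Let it finish, then freeze for storage at −80 °C. The mild distortion is acceptable at 150 µm.
4. Image these beside a few unheated brains. Regional ratios of dynorphin A(2–8) to dynorphin A(1–8) should drop, with the parent up and the fragment down. Gains differ by region, so no single factor can correct your old data.
5. From the stabilized animals' caudate-putamen means, calculate n ≈ 16 × (SD/Δ)² per group, where Δ is 30% of the control mean. This gives about 80% power at a two-sided 5% level.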